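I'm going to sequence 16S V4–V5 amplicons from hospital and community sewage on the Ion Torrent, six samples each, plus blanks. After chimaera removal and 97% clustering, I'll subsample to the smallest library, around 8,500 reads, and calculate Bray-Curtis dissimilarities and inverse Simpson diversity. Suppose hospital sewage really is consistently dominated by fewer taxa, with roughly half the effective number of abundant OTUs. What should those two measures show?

I'm asking whether anything between the bottle and the OTU table could erase or imitate a twofold difference among abundant taxa.

The tubes, water and extraction reagents add a little bacterial DNA of their own. To move inverse Simpson much, that would have to supply several percent of the reads or more. Sewage is so rich in bacteria that this is implausible, and the blanks will check it. Disinfectants or other inhibitors carried through from hospital waste would mainly reduce yield.

Lysis and primers also select as they work. Tough cells release less DNA, and some templates amplify better than others. Both sample types get the same treatment, although the bias need not cancel exactly when their taxa differ. It could shift the ratio somewhat, but erasing it would require severalfold distortion of the dominant organisms in just the wrong direction. With prompt chilling to prevent growth in the bottles, I see no particular reason to expect that.

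Then the Ion Torrent chemistry miscalls homopolymers, creating spurious variants. Clustering at 97% absorbs most of them, and the remainder are mostly rare OTUs. Those inflate richness, but inverse Simpson depends on squared proportions and barely notices them. Subsampling is similarly harmless, since a taxon at 1% still gets about 85 of my 8,500 reads.

I expect hospital inverse Simpson values to be roughly half the community values, for example 15 against 30, since the index is itself an effective number of abundant OTUs. Bray-Curtis dissimilarities should be larger between sewage types than within them, giving separate groups on an ordination, provided the same taxa tend to dominate across hospital samples. The size of that separation depends on which taxa differ, so I cannot derive it from the halving alone.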